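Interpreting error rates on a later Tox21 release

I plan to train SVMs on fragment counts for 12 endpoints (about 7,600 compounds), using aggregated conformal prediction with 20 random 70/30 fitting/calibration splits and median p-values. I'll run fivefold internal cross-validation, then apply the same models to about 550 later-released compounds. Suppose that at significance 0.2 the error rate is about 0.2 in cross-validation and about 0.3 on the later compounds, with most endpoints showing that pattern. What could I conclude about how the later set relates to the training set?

Taking median p-values across splits forfeits the exact conformal error guarantee, so the aggregation itself could cause excess errors. However, your cross-validation uses the same procedure and gives the nominal 0.2, so that is not a credible explanation here. Nor is chance: with roughly 550 compounds, the standard error is about 0.02, making 0.3 some five standard errors high, and most endpoints agree.

You can conclude that the later compounds are not exchangeable with the training set. Their distribution has shifted, although these rates alone cannot say whether chemistry, assay conditions or labelling changed. Recalibrate on a representative portion of the later release and check the error rate on the remainder.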